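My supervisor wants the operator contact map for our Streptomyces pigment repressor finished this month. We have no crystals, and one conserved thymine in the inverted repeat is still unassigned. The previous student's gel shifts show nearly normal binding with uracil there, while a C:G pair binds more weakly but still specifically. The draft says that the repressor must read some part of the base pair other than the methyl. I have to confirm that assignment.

A Kd reflects the total energy of whichever complex forms, and that complex need not be the same on every duplex. With uracil, our repressor could reshape the DNA and win back what the methyl supplied. Little evidence exists on how common that is, so I will check directly.

The weak C:G operator gives me my best test, which is to put the methyl back. I will prepare roughly 60-base-pair duplexes with T:A, U:A, C:G and 5-methyl-C:G in one half-site and titrate all four in replicate. Then I will set RT ln[Kd(C)/Kd(5-methyl-C)] beside RT ln[Kd(U)/Kd(T)], with their errors. RT is 0.59 kcal/mol at 25 °C.

Next I will run DNase I footprints on singly end-labeled thymine, uracil and methylcytosine duplexes, comparing naked DNA first and saturated DNA second. The unmodified half-site should be protected throughout. Cleavage changes on the uracil duplex that require repressor would disqualify its Kd as a measure of the native methyl.

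If methylcytosine restores affinity with an ordinary footprint, I will change the draft to "methyl recognition supported," leaving physical contact unproven.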